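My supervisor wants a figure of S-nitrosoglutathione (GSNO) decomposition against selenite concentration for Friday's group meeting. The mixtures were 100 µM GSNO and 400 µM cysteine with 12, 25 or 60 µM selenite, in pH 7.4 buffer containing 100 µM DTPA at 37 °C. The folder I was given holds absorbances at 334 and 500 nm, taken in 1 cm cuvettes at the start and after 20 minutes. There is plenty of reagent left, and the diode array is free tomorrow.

Every dose here exceeds 10 µM selenite, with cysteine in excess, and nobody looked until minute 20. By then the GSNO has probably been gone for a quarter of an hour, and secondary products have had time to raise A334 again. Their absorbance is not flat, so taking away A500 will not cancel it. My starting signal is only about 0.09, which means a product signal of 0.04 would turn complete decomposition into an apparent 55%. I might even plot the dose effect backward. I will not convert these endpoints into percentages.

Tomorrow I will record GSNO by itself, add selenite followed by cysteine, and take full spectra every 30 seconds for 30 minutes.

The number I most need is the trough of A = A334 − A500. From it I get the fraction decomposed, (A_start − A_min)/A_start, which I will list with its time. Where the curve rises afterward, that is only a lower bound, as decay and product growth may overlap. I will check whether the 334 nm band is gone and watch raw A480 for the products. They might be colloidal selenium, but that is unconfirmed.

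All three doses may go to completion, so the figure should compare speeds. I will fit A(t) = c + a·exp(−bt) to the downward stretch only and plot b against dose. Extra runs at 0.5, 1 and 3 µM should show extent more cleanly.

I also need a cuvette lacking selenite, which should lose little GSNO, and one lacking GSNO, to see what the products look like. I cannot simply subtract the second, because GSNO may affect their formation.

Finally, I will verify release by Griess assay, remembering that nitrite may account for only about 70% even when no GSNO is left. Adding fresh GSNO with 1 mM cysteine will test turnover while guarding against thiol depletion.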